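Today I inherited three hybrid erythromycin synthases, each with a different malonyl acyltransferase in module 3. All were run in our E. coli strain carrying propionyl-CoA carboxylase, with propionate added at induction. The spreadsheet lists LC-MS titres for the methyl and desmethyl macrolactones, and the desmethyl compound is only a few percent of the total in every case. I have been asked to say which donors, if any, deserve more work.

These numbers come from two extenders competing for one module inside a cell. Propionate keeps methylmalonyl-CoA coming, while tightly controlled malonyl-CoA goes into fatty acids and dwindles once growth stops. Roughly, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], with S describing the entire module's selectivity. One feed cannot tell me which factor is small. All three donors might be fine, so I will mark them undetermined.

First, and most importantly, I need a host that turns fed malonate into malonyl-CoA. I will integrate the Rhizobium trifolii importer gene matC and ligase gene matB at a neutral site under lacUV5. Malonate by itself would achieve little, and the alternative importers MadLM and MdcF can harm cells when induced. I will leave bioH and the biotin supply alone, because our carboxylase needs biotin.

Second, I will grow cultures in rich defined medium to OD600 0.6, cool them to 18 °C, and add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate. Harvest comes six days later. Propionate stays because the unswapped modules depend on it.

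Third, each hybrid gets four conditions: the old and new hosts, with and without malonate. A malonate series at constant propionate will show where slower growth outweighs better titre.

Fourth, I will tabulate both absolute titres and their molar ratio by host and feed. I want to see more desmethyl product specifically where matBC and malonate are combined, since losing methyl product would also improve the ratio.

Finally, I will rank the donors on those supplemented cultures. Shifts above a hundredfold are possible, but few domains have been examined and yields may remain modest. For any hybrid that barely responds, I will verify by LC-MS that malonyl-CoA increased before suspecting misfolding or ketosynthase gatekeeping.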